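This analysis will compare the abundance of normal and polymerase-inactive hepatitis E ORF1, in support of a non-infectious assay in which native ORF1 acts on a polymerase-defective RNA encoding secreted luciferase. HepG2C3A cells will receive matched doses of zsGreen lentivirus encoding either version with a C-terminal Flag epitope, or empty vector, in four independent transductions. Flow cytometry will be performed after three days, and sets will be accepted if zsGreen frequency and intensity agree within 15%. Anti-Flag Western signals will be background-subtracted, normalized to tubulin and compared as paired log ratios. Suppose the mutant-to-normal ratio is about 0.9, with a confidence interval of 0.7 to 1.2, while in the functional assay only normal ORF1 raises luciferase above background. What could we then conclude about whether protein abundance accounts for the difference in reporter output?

The zsGreen signal establishes that the cultures were transduced comparably, while the Flag signal, normalized to tubulin, measures how much ORF1 they accumulate. Both versions carry the same epitope in the same position, so their bands can be compared directly. The tag could shift stability somewhat relative to native ORF1, but it should do so similarly for two nearly identical proteins.

A ratio of 0.9, with an interval of 0.7 to 1.2, places the mutant between 30% below and 20% above the normal protein. For abundance to explain the functional result, losing at most about a third of the protein would have to abolish all detectable activity. That would require an implausibly sharp threshold, especially in a transduced population whose individual cells vary far more widely in expression.

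We will therefore conclude that the two proteins accumulate to similar levels and that abundance does not account for the difference in luciferase. The mutant's failure will be attributed to loss of polymerase activity, supporting its use as the assay's negative control.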